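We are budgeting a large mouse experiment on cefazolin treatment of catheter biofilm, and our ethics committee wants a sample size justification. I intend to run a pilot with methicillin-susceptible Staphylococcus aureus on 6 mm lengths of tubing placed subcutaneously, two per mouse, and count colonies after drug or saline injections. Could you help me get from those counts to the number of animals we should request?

Settle the implant design first, because your animal numbers depend on the effect it lets you see. Cut each length into two half-pipes before inoculation, and position each implant concave face down on the underlying tissue. Do this in both arms of the pilot and the main experiment.

Left whole, the tubing becomes a stagnant pocket stoppered by host tissue and immune cells. Cefazolin may barely reach the bacteria there, shrinking the difference between arms. Halving that difference roughly quadruples the mice required.

Next, average the two log10 counts for each mouse. Calculate the saline mean minus the cefazolin mean, and the pooled standard deviation between mice, SD. Use the observed difference to choose a conservative, biologically worthwhile effect, d. For 80% power at a two-sided 5% level, you need approximately 16 × (SD/d)² mice per arm, plus a few for small-sample error and losses.

How much the half-pipes improve the response remains uncertain. Include whole tubes in the pilot if you can, and repeat it on another occasion before committing to a number.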